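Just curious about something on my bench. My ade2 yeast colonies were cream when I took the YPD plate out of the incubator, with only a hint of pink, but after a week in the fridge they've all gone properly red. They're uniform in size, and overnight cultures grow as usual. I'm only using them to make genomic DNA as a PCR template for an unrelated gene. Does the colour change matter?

No, it doesn't matter, and the colonies are fine for your genomic DNA prep. This is normal for ade2 yeast.

The mutation blocks adenine synthesis, so an intermediate builds up in the vacuole and oxidises to a red pigment. While the cells have adenine from the YPD, the pathway stays largely switched off and the colonies look cream. Once that runs low, the intermediate accumulates, and the colour keeps developing in the cold. People often refrigerate plates deliberately to make red and white colonies easier to score.

Uniform colour and size, with normal overnight growth, are just what you want to see. The pigment won't affect your target gene or interfere with PCR after a standard extraction, so pick an ordinary red colony, grow it overnight and prep as usual. A pink cell pellet is fine too.

If you ever want paler cells, add about 40 mg/L of adenine to the YPD, but there's no need for this job.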